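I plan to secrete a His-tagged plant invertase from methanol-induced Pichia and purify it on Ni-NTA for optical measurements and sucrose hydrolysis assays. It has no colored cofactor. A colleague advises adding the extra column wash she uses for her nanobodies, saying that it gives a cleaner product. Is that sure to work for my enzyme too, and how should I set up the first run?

She presumably means washing with lauryldimethylamine N-oxide (LDAO). Without it, Pichia nanobodies can elute strongly yellow despite looking over 90% pure on a gel. For the related divalent nanobody fusions on which it is established, yes, it works: the color goes, with no noticeable protein loss. For invertase it is not assured, because your enzyme may carry no pigment or may dislike the detergent. Try it on a portion as follows.

1. Prepare all solutions in 20 mM Tris, 150 mM NaCl, pH 8.0.
2. Load some supernatant onto Ni-NTA and wash with 20 column volumes containing 20 mM imidazole.
3. Divide the resin equally. Wash one half with 20 column volumes containing 1% LDAO, and the other with the same amount of buffer.
4. Rinse each with 30 column volumes of buffer alone.
5. Elute both identically with 300 mM imidazole.
6. Compare recovery on a gel, since pigment could make the 280 nm estimate too high.
7. Match the protein concentrations, assay sucrose hydrolysis and record spectra against elution buffer. Look across 350–500 nm for a broad peak near 400 nm.

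Use LDAO itself, even if another detergent is closer to hand. Practical experience with nanobodies is that 1% Triton X-100 does nothing and 1% Empigen helps only modestly, although it too is zwitterionic. The color also persists through 1 M NaCl and anion exchange. The amount of LDAO left after rinsing is unknown, so measure it if your assays are sensitive to detergent.

If the control has no absorbance at 350–500 nm even when concentrated, keep your standard washes. If neither half is active, sort out the enzyme or assay before choosing. If LDAO leaves color or reduces recovery or activity, move to a different separation. If it gives colorless enzyme with recovery and activity preserved, use it for the full preparation.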